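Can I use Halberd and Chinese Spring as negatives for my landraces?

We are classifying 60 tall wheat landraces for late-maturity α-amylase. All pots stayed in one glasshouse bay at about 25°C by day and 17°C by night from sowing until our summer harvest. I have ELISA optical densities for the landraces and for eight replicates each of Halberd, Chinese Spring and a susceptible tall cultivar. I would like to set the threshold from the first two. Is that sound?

Most people would start by calculating a threshold from those two resistant standards, and for your experiment that is right.

The time to worry is when warm-grown plants receive a cool shock during grain filling. That sequence can amplify LMA and rearrange rankings, and tall standards with 7B (LMA-1) resistance, including both of yours and Maringa, can turn positive. A threshold built on them then passes susceptible lines. In such a screen you would use cultivars that normally stay low after shock, such as Hartog and Janz, and verify them each run. Labs have had mixed results on this, so if you ever add a shock, check it with shocked and unshocked controls.

Your plants stayed under one temperature regime until harvest, so that cause is absent. Susceptible tall wheats express LMA unaided, and your standards were classified under just this sort of unshocked testing. Go ahead as follows.

1. Confirm that the grain was ripe and unsprouted, since germination also produces α-amylase, and that controls and landraces were assayed alike.
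2. Check that Halberd and Chinese Spring read consistently low and that the susceptible cultivar reads clearly higher. Repeat the run if they do not separate.
3. Take the logarithm of each optical density.
4. Calculate the mean and standard deviation of the sixteen resistant replicates, and set the threshold at the mean plus three standard deviations. This is a working convention, so see that it sorts your known material correctly.
5. Compare the landraces with the threshold on the same log scale. Score those above it as expressing LMA, and retest any close to the boundary.
6. Calculate a fresh threshold for each later run.

Warmth alone can suppress LMA in gibberellin-insensitive semi-dwarfs, which would matter if you added some to the panel. For these tall landraces, the controls you have will do the job.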